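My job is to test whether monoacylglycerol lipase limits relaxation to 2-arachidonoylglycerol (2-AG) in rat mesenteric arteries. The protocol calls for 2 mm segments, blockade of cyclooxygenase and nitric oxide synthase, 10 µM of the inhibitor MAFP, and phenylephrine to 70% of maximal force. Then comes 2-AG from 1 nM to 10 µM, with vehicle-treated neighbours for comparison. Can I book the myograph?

Nothing here shows what the blocker does when the process under study isn't being driven. Drugs pushed hard enough to guarantee inhibition can acquire other effects, which then get charged to the target. In autophagy assays, long exposure to a degradation blocker changes fluorescent spot counts even in cells incapable of autophagy, possibly by disturbing something else. The answer there is to accept a gentler block.

My equivalent of those spots would be tension lost without added 2-AG. MAFP reportedly causes such a loss in these arteries above 30 nM, although the mechanism is unknown and the threshold rough. At about 300 times that, I could mistake it for potentiation.

So the protocol needs changing, because the inhibitor's own relaxation sets my upper limit. I'll give 30 nM MAFP for 40 minutes, which is enough to enhance the response, and repeat with the more selective JZL184 at 300 nM. Beforehand, I'll follow contracted segments with inhibitor alone or vehicle for a whole curve's duration, reducing any dose that lowers tone. If potentiation fails to appear, I'll lengthen the incubation before raising the concentration.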